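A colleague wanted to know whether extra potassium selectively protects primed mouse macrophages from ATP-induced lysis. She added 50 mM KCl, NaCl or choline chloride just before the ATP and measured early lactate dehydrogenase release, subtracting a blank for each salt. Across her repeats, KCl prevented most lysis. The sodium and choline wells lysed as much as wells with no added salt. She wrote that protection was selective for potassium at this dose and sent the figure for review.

Keep the figure and the conclusion as they stand. A single high dose misleads when the comparison salts also suppress death, as they can with amoebae, because all the treatments then crowd together near complete rescue. Separating them takes full concentration curves. Here, sodium and choline left lysis at the level seen without any addition, so neither is masking anything, and extra chloride or osmolarity alone cannot explain the rescue. The matched comparison answers her question, and this claim needs no titration.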